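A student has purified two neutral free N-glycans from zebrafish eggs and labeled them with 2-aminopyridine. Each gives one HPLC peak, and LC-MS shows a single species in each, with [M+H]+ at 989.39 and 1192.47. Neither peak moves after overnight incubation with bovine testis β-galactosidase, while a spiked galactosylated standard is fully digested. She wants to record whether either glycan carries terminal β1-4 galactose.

The usual approach is to score an unshifted peak as lacking terminal galactose, and its flaw is that some galactose resists the enzyme. Whether that matters here can be worked out from how a shift arises.

A peak moves when the enzyme removes a residue, which must be both present and cleavable. An unshifted peak therefore has either no terminal galactose or galactose that the enzyme cannot remove. Zebrafish eggs offer two sources of the second kind. Lewis x galactose is shielded by a neighboring fucose. It can also carry a further β1-4 galactose, a cap that resists the bovine enzyme and blocks α1-3,4 fucosidase too. An ordinary standard tests neither case.

Both explanations require residues that add mass. Beyond the three core mannoses, a Lewis x antenna needs one hexose and one fucose, and a capped one needs two hexoses and one fucose. We can therefore settle the question by counting.

1. Write the mass of the labeled glycan as [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
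2. Solve for the first peak. Three hexoses and two HexNAc give 486.159 + 406.158 + 97.076 = 989.393, which matches.
3. Solve for the second. One more HexNAc gives 1192.472, which also matches. Neither peak contains fucose.
4. Subtract the three core mannoses. Each glycan has zero hexoses left over.

With no hexose to spare, neither glycan has an antenna galactose, much less a second galactose on top of it. The cause of a false negative is missing, and the usual reading is right.

The student should check that the peaks match their inactive-enzyme controls, as in any digest, and record terminal β1-4 galactose as absent from both. Fucosidase treatment and further structural work would add nothing to that answer.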